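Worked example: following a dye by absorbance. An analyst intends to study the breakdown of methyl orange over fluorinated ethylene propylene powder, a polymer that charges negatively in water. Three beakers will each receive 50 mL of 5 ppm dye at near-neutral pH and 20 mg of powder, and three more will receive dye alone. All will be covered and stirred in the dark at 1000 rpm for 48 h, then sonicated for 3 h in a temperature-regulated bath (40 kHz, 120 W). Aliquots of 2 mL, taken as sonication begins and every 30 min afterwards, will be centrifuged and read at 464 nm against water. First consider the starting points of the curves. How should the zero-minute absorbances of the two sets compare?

I start with the dye alone. Methyl orange at 5 ppm is about 15 µM, and with an absorption coefficient of roughly 25,000 per molar per centimetre, I expect an absorbance near 0.38 in a 1 cm cell. It should be stable for two days, covered and in the dark.

My first question is whether the powder removes dye by adsorption. Each beaker holds about 0.76 µmol, so a 5% drop would require about 40 nmol on the surface. If I generously allow 1 m² per gram, 20 mg offers 0.02 m², and a complete layer at one molecule per square nanometre would hold roughly 33 nmol. Actual coverage should be far lower, because methyl orange is an anion at neutral pH, the surface is negative, and fluoropolymers have little affinity for such solutes. I would expect a loss of around a percent or less.

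Next I ask whether 48 hours of stirring could start the breakdown through contact charging. Some reactive species might form, but stirring lacks the cavitation and violent renewal of the interface that ultrasound supplies. Its main effect should be to wet and disperse the powder, and I have little reason to expect appreciable bleaching.

Finally, stray particles could scatter light and raise the reading. The polymer is about twice as dense as water and should pellet readily, although poorly wetted grains can float. Its refractive index is also very close to that of water, so a few escaped grains would contribute little. Sampling below the surface takes care of most of them.

I therefore expect the two sets to start at essentially the same absorbance, roughly 0.35–0.40, agreeing within a few percent. Any substantial separation of the curves should develop after sonication begins.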